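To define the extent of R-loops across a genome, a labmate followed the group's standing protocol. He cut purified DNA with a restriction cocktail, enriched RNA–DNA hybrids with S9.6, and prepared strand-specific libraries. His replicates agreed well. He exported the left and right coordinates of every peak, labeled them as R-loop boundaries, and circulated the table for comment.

The table identifies loci, but most of its edges reflect where the restriction enzymes cut. The antibody brings down flanking duplex along with each hybrid, which widens the peaks.

The essential change is to use mung bean nuclease, which degrades the displaced strand and cuts where hybrid meets duplex while preserving most hybrids. He should not treat S1 as an alternative. It is prone to displaced boundaries and less faithful strand-specific maps, and shortening the incubation cannot be relied on to help. Whether thorough optimization would rescue it remains open.

The repeat should go as follows.

1. Digest purified DNA overnight at 37 °C with 5 U of mung bean nuclease in 100 µl. This amount applies to TaKaRa enzyme on Arabidopsis DNA. For a different supplier or load, try doses on either side and keep one that tightens edges while retaining known peaks.
2. Clean up the digest with phenol-chloroform.
3. Sonicate to around 250 bp.
4. Immunoprecipitate with S9.6, prepare a single-stranded DNA library and sequence it.
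5. Locate boundaries from pileups of read starts, which stand out from random sonication breaks.

If material is scarce, he should digest for two hours, add the first adapter before immunoprecipitation and extend on the beads. DNA from 10,000 cells should reveal nearly all peaks, whereas with 100 cells he should expect to miss more than half.

Three checks belong in the repeat.

- Pretreat an aliquot with RNase H and confirm that the signal vanishes.
- Process a restriction library alongside. The nuclease peaks should match its loci and strands, generally be narrower, and have far fewer edges within 5 bp of restriction sites.
- Treat 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then immunoprecipitate and sequence it. The first bases of reads should cluster at the designed junction.

The last check matters because evidence for near-single-nucleotide accuracy is limited, and the restriction comparison itself relies on S9.6. His revised table should describe edges as averages across cells.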